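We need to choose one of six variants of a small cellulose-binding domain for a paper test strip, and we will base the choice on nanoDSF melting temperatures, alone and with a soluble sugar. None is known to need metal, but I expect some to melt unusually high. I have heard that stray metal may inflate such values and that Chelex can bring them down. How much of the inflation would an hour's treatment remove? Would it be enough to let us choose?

Run every variant both treated and untreated, and let controls tell you how well the treatment worked, because I can't promise a percentage. In the cell-wall-binding domain of Trichophaea saccata muramidase, Chelex moves Tm toward ordinary values, probably by taking away metal. That justifies checking your variants, but it doesn't predict their drops. An untreated ranking could favor whichever one holds contaminants best.

An hour with about 50 mg/mL of washed, buffer-equilibrated resin is a starting condition. Apply it separately to each protein, the buffer and the sugar, since an untreated ingredient could resupply metal. Remove the resin, keep everything in metal-free plastic, confirm pH and concentration, and collect matched triplicates.

Subtract each treated Tm from its untreated partner. Wherever the gap exceeds scatter, melt untreated protein in about 1 mM pH-matched EDTA and treated protein with one equivalent of zinc. An EDTA value close to the Chelex value, together with recovery on adding zinc, supports metal removal. A mismatch needs checking for other metals, pH changes or damage. Once the drops pass, choose your variant on the treated values.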